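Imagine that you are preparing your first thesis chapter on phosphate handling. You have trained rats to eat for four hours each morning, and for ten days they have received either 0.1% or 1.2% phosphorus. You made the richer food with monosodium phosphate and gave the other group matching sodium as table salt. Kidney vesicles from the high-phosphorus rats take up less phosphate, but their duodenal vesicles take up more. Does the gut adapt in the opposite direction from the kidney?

Before answering, put both foods under a pH electrode. Your supplement made one of them acidic, adding nearly 300 mmol of acid per kilogram, and table salt does nothing to imitate that.

This matters because the surprising upward response belongs, so far, to acidic formulations. With pH held equal, sustained high phosphate tends to lower jejunal uptake, even on restricted mealtimes. Nobody has proved that acid causes the reversal, and the literature is small and inconsistent, so you must test it in your own segment.

Keep your two diets and add a third, beginning with 41.3 g K2HPO4 plus 17.7 g NaH2PO4 per kilogram of base. Prepare water slurries identically, and adjust the new food and the base to a common pH of about 7.2. Equalize sodium and potassium across all three, retain one timetable, and monitor blood bicarbonate and urine pH.

If the duodenal increase survives blending, phosphate is supported. If it disappears, suspect the formulation. Until you know, your chapter describes a response to a monosodium phosphate diet.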